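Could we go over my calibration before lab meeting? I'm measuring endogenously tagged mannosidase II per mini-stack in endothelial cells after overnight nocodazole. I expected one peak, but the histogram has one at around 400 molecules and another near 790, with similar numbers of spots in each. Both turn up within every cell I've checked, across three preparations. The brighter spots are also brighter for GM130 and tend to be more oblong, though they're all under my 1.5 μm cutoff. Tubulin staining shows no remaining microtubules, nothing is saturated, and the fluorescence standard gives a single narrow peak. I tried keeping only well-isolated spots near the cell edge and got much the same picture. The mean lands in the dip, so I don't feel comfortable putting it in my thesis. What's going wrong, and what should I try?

My best bet is that your calibration is fine and the brighter spots are pairs of mini-stacks too close to resolve. Nocodazole can leave many stacks paired in endothelial cells, and nearly double the signal, more GM130 and an oblong shape all fit. A single stack is roughly 0.6 μm long, so a pair passes your 1.5 μm cutoff, and picking isolated spots won't help because the partners stay together. Pairing may not occur under all conditions, so confirm it in your cells. The other real possibility is a class of single, larger stacks, perhaps grown or fused during the overnight treatment.

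Start with your existing images. Plot mannosidase II against GM130, and draw line profiles along the oblong spots. Pairs should have about twice the GM130, the same marker ratio and a similar width to the dim spots, sometimes with a bend or two humps. Check through z as well, since pairs lying one above the other will look round.

The deciding experiment is to measure 50 or so spots from each peak with your calibrated settings, then reimage those same spots by 3D SIM or STED. Airyscan may be enough. Co-stain for giantin, which marks the rims, so that you can count rings, and take the calibrated image first to avoid bleaching. Two rings, each with its own GM130 and half the mannosidase signal, indicate a pair, whereas one large ring indicates a bigger stack. Include a three to four hour nocodazole sample to see whether the long treatment favours the bright class. If you still can't resolve them, fall back on expansion microscopy or serial section EM.

You're right not to report the mean as copies per stack: if half the spots are pairs, it is 1.5 times too high. Fit two components, leaving their positions free, and compare the fits across your three preparations. If the bright spots are pairs, divide each spot's deconvolved GM130 length by your single-stack length and round to get its stack count (minimum one). Then divide total molecules by total stacks in each cell, which should give about 400. Report that with your paired fraction and the variation between preparations. If they are single stacks, report both classes and their proportions. For lab meeting, show the full histogram with example spots and present 400 as the provisional unit.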